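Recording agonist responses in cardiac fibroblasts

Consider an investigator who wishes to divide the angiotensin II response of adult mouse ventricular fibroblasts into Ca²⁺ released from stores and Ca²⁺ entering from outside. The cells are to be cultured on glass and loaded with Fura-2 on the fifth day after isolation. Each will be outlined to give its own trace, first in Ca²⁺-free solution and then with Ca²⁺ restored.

Success depends heavily on how the coverslip is seeded. Widely spaced cells are convenient to outline, but by day 5 they resemble myofibroblasts and stain for α-smooth muscle actin. Their store release is reduced, and their entry is too small to measure. Cells grown above roughly 300 per mm² show entry and lack this staining. Even single-cell measurements should therefore be made within a crowded culture.

The relevant density is local, so a small island of cells suffices. After 24 hours of pre-plating in a flask, harvest and wash the cells and suspend them at 1,000 per µL. Deposit 10 µL on a dry coverslip, leave it for 1–2 hours in a humidified incubator, and only then add 1–2 mL of medium.

The width of the drop deserves the most care. Density equals the attached cell number divided by πd²/4, so with complete attachment a diameter d of 6 mm yields about 350 cells/mm², whereas 8 mm yields only 200. Hold the drop to about 6 mm, record from the island's interior, and use nuclear counts to keep experimental groups equally dense.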